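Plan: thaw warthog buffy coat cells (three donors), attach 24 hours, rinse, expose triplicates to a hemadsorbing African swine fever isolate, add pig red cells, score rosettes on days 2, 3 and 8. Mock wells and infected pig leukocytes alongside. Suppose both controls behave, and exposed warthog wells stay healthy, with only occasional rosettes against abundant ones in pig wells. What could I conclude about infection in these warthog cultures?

Rosettes form when infected cells display viral CD2v. Clean mock wells argue against spontaneous binding, and the pig wells confirm that the inoculum and red cells work.

Could widespread infection be hiding behind poor rosetting? Extensive replication normally kills macrophages, so healthy wells through day 8 make that unlikely. Rosette counts do not measure infectious progeny, however, and thawing or macrophage maturity could contribute to the gap, so it does not establish resistance in the species.

The supported conclusion is that a small minority of the warthog cells became infected and expressed viral protein, with much less hemadsorption than in pig cultures and no evident destructive spread under these conditions.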